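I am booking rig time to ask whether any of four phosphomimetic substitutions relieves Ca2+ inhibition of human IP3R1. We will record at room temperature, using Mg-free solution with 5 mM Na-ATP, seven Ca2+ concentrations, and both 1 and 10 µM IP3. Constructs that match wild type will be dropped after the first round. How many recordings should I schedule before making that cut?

Your cut depends on a negative result obtained with one of the channel's modulators in great excess. A protein pushed that hard by one regulator may stop revealing differences in how it answers another. If so, replication only makes the apparent agreement more precise.

The excess in your solution is free ATP, whose EC50 at this receptor is about 150 µM. At 5 mM, it can completely hide the weakened inhibition of a Ca2+-site mutant, at either of your IP3 concentrations. Nobody has established why, and phosphomimetics may behave differently. But you risk doubling your workload with a second IP3 level and still discarding the construct you wanted.

Reassign those sessions to ATP. Begin with wild type at 100 µM Na-ATP and 1 µM IP3, using 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. The upper points matter because lowering ATP moves the curve rightward. Then book three to five recordings per condition for each construct as a first pass, letting the scatter determine how many more you need on the falling limb. Run 5 mM ATP next, with chelator-buffered Ca2+ recalculated and measured for each recipe. Save 10 µM IP3 for confirming differences, and drop nothing until its low-ATP curve is complete.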